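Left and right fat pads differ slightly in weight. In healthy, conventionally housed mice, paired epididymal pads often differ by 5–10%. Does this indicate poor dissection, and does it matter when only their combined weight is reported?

No, a 5–10% difference between left and right epididymal pads is ordinary and does not suggest poor dissection. The pads are not perfectly symmetrical, and small differences in trimming add to the natural variation. On a 300 mg pad, that difference is only 15–30 mg, which is a small snip of tissue or a drop of saline.

It doesn't matter for the combined weight, which is the usual measure. Summing the pads captures the whole depot however it is divided, and random trimming errors partly average out. Variation between mice is usually considerably larger than the difference between sides, so there is no reason to exclude animals or adjust the data.

What matters more is using the same boundaries in every mouse. Lift each pad, cut it free of the epididymis, testis and vas deferens, blot it briefly in the same way each time, and weigh it promptly on a milligram balance before it dries. Ideally, one person does all the dissections, blinded and with the groups interleaved. Report the combined absolute weight alongside body weight, and state that both pads were included, since some papers report only one. If one pad goes to histology and the other to RNA, keep the side assignment consistent and freeze the RNA sample straight after weighing.

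I would only review the technique if differences were regularly much larger, roughly 20–30%, or changed with the operator. In that case, look for epididymis left on the heavier pad or fat left behind on the lighter side. With the differences you describe, carry on as you are.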